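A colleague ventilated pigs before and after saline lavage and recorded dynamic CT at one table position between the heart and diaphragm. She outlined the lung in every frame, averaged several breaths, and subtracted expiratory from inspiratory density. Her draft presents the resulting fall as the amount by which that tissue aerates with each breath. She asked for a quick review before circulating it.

The tissue's own fall is probably larger. Although basal collapse suggests otherwise, pig lung here gets denser towards the hila, by roughly 3 HU/mm. Inspiration pushes that denser tissue into the plane, hiding perhaps 5–15 HU. She should describe her result as a fixed-plane fall that is probably conservative.

To estimate tissue change, she can subtract g × d from her negative difference, where g is the cranial density gradient and d is caudal displacement. This correction lacks direct validation and laboratories' findings differ, so she should check g in adjacent slices during ventilation.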